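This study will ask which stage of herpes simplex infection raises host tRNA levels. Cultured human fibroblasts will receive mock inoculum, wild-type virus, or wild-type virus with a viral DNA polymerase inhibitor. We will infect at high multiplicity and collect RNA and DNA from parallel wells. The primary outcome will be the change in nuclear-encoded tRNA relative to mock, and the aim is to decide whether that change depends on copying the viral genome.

Samples in which the viral polymerase is blocked contain less viral RNA as well as less viral DNA. In fibroblasts 12 hours after HSV-1 infection at 10 PFU per cell, such blocks eliminate tRNA induction, probably through insufficient viral expression. A nonreplicating ICP4 mutant nevertheless induces at about wild-type strength.

We will therefore add an ICP4 mutant arm and a later harvest. In all arms, we will count genomes by qPCR and quantify precursor tRNA separately from the less responsive mature forms. ERCC spike-ins will go into 500 ng of total RNA before ribosomal depletion and sequencing, with viral expression calculated as viral mapped reads divided by spike-in reads, times one million.

Induction under any confirmed block will mean that replication is not strictly required. Loss under all blocks will be inconclusive, since the ICP4 mutant also has reduced expression, and will prompt a dose series to test for recovery at matched viral RNA. Loss under the inhibitor will be reported only as sensitivity to polymerase blockade.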